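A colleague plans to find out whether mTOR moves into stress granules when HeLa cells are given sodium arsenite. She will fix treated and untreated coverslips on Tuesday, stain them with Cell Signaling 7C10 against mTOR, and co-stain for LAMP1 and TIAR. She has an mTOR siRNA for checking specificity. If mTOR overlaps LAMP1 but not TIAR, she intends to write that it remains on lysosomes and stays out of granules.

The markers are right, but this plan cannot support the words "stays out of granules." In arsenite-treated HeLa cells, 7C10 stains late endosomes and lysosomes, whereas another mTOR antibody stains stress granules. Her siRNA would give no warning, since knockdown tests the visible signal and cannot expose a pool the antibody misses.

She should keep 7C10 for the LAMP1 compartment and add an antibody reported to stain granule mTOR, to be read against TIAR. Santa Cruz sc-1549-R is a likely choice. She should then stress and fix sister coverslips identically, give each just one of the mTOR antibodies, and co-stain all of them for both markers. Separate coverslips are necessary because both antibodies are rabbit, and ordinary secondaries cannot distinguish them.

If only one antibody lights up granules, her conclusion depends on the antibody, and she should name the reagent beside each location. Cross-reaction with another granule protein is not excluded, so her siRNA would be sensibly spent on that signal. My recommendation is to postpone Tuesday's staining until she has both antibodies.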